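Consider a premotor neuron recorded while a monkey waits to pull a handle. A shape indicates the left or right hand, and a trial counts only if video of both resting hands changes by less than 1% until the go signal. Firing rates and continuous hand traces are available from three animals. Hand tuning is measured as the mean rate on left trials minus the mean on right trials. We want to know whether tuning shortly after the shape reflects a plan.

Motion that stays below a threshold can still depend on the instruction. As a simple model, write the firing rate as r = p(c) + bm + e, where p(c) is planning activity under instruction c, m is residual motion, b is sensitivity to its command or feedback, and e is zero-mean noise. Subtracting the condition means gives Δr = Δp + bΔm.

Reading Δr as planning therefore assumes that bΔm is zero. The threshold only bounds m, and b may be large. More trials reduce noise but leave bΔm intact, so a brief, consistent twitch can yield brief, consistent tuning.

Since b is unknown, we test whether motion differs by instruction. If it does, motion should predict c. Reference both hands' traces to pre-cue values, fit a linear discriminant to accepted trials across cue and delay, and compare cross-validated accuracy with shuffled labels. Fit each animal separately, because Δm reflects individual habit.

Where decoding succeeds, the two terms are confounded, and tuning is possibly movement-related. Evidence for Δp should come from tuning in animals with chance decoding. Even there, m covers only visible motion, so isometric contraction needs electromyography.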